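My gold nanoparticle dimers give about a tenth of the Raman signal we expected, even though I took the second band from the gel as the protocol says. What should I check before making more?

First check that the band really contains intact dimers. The second band is only the dimer band if the gel separates by particle number, and with DNA linkers it can instead contain single particles carrying a different number of strands. Real dimers can also fall apart during extraction. Rerun some recovered material beside your starting particles and the crude mixture, then count about 200 objects by TEM on a sparse grid, with monomers as a control for pairs formed by drying. If you mostly have singles, identify the right band or recover it more gently, by electroelution or soaking in buffer with enough salt to keep any duplex intact.

If they are dimers, the next suspect is the gap. An extra nanometre or two can easily cost a factor of ten. Compare monomer and dimer UV-visible spectra: strongly coupled particles of around 40 nm or larger show a red shoulder or second peak. Nearly identical spectra suggest a wide gap, which calls for a shorter linker, a thinner coating or, with DNA, cautiously raising the salt. If the coupled peak is present, check that your laser suits it. Gold usually works well at 633 or 785 nm and poorly at 532 nm.

Next, consider whether the reporter is in the gap. It can be lost during purification or displaced by thiolated PEG or DNA. For an adsorbed reporter, incubate an aliquot with fresh reporter and remeasure, checking by UV-visible that any gain isn't from aggregation. If that helps, add it before passivation next time.

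Before booking TEM, make sure the comparison is fair. Gel recovery can dilute a sample tenfold, so normalise to particle concentration and check the spectrometer with silicon or ethanol. Published values from selected, dried dimers aligned with the laser polarisation can far exceed a solution average. If that explains it, your dimers may be fine, and concentrating them or using larger particles is the simplest way forward.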